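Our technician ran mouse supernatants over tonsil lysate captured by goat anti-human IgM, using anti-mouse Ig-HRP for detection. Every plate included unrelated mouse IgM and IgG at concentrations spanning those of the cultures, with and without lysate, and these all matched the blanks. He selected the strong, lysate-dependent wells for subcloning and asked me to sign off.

I approved his selection. This format misleads when the capture serum binds mouse IgM itself, so that secretion alone produces a signal. His unrelated mouse IgM stayed at background on the very same plates, which shows that this lot does not do so at the relevant concentrations. There is consequently no reason to add protein G detection and an F(ab')2 coat. He should subclone as planned, confirm as usual on purified human IgM and on cells that express or lack it, and keep that control when the lot changes.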